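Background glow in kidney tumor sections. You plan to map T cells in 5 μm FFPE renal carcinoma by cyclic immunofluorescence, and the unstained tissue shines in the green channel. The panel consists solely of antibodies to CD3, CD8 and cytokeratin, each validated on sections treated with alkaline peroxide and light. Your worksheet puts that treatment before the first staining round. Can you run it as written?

Assessment: Yes. The timing of this treatment becomes a concern when a section is going on to fluorescent RNAscope. In that assay, bleaching with alkaline peroxide ahead of probe hybridization gives poorer staining, on anecdotal evidence, so the bleach is moved to the gap between AMP3 and the first HRP reagent.

Your panel detects only proteins. There is no hybridization step, and each antibody is already known to work on bleached tissue. Postponing the treatment until the labeled antibodies are on would risk destroying their dyes before you had imaged them.

Action: Prepare and bleach the sections under the conditions used to validate the panel, then wash them well. Take an unstained image in each channel to record whatever background remains. Apply the first round of antibodies, with your routine positive and negative controls, and image that round before inactivating its dyes for the next cycle. Leave the initial bleach where the worksheet has it, ahead of the first stain.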